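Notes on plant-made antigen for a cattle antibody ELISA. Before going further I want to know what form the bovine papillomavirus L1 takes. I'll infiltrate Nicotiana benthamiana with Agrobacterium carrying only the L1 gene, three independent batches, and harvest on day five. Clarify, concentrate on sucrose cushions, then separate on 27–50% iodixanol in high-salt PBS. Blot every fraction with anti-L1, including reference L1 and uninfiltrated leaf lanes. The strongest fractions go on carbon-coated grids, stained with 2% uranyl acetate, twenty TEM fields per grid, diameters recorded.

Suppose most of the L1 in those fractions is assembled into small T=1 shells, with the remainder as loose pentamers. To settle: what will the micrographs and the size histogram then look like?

Uranyl acetate dries around protein and fills its hollows, so particles appear pale against a dark surround. L1 forms pentamers roughly 10–12 nm across. Twelve of these make a T=1 shell of roughly 25–30 nm, whereas 72 make the native T=7 capsid of about 55–60 nm. These sizes are easily distinguished by negative stain.

The fields should therefore be dominated by small, round, fairly uniform particles with knobbly outlines, some with dark centres where stain has entered. Loose pentamers will lie between them as much smaller rings or stubby blobs, depending on orientation. Full-size capsids should be rare or absent.

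Could leaf or Agrobacterium material pass for these shells, given that the uninfiltrated control only goes on the blot? It would have to be abundant in the strongest L1 fractions and match in both size and shape. Rubisco and ferritin are only about 12 nm, so they could add a few pentamer-sized objects but no shells. Ribosomes are closer in size, but are solid and asymmetric, while membrane vesicles are smooth and vary widely in diameter. After the cushion and gradient, none is a plausible source of a dominant population of regular shells with visible capsomeres, so the expected picture stands.

The histogram should have one main peak at roughly 25–30 nm, broadened by a few nanometres through flattening and uneven staining. If I measure the loose pentamers too, they will form a separate peak near 10–12 nm. Its height will not directly reflect their share of the protein, because each shell contains twelve pentamers but counts only once. For example, with 90% of L1 in shells, there would be about four loose pentamers for every three shells, although the faint pentamers tend to be undercounted. There should be no peak at 55–60 nm.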